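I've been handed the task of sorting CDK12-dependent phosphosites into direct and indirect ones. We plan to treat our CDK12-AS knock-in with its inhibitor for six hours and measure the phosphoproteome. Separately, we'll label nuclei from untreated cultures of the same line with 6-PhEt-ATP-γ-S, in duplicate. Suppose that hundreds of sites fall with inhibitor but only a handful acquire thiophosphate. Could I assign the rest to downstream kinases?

Using one line makes the two measurements look equally sensitive, but they ask different things of it. One follows the loss of marks laid down over hours in living cells. The other needs enough new marks made outside the cell to be detected. Subtract an insensitive list from a sensitive one, and the remainder fills with things that were simply missed.

My insensitive list would probably be the thiophosphate one. Native CDK12-AS may be in short supply, or its targets may enter the reaction already phosphorylated. Whichever it is, I'd file direct substrates as indirect, and might go hunting for an intermediate kinase that doesn't exist.

So I couldn't make that assignment. Successful inhibition in a knock-in leaves open whether it labels well enough to map substrates. For the labeling arm, I'll express extra tagged CDK12-AS in this line, check its level by immunoblot, and immunoprecipitate it to see that it holds cyclin K. I'll want stronger specific signal on a thiophosphate ester blot, and polymerase II's noncanonical repeats among the hits. The inhibitor arm stays at endogenous levels, as a check on overexpression artifacts. Sites that label with extra kinase and also fall with inhibitor become my direct candidates, to confirm with purified kinase, and unlabeled sites remain unassigned.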